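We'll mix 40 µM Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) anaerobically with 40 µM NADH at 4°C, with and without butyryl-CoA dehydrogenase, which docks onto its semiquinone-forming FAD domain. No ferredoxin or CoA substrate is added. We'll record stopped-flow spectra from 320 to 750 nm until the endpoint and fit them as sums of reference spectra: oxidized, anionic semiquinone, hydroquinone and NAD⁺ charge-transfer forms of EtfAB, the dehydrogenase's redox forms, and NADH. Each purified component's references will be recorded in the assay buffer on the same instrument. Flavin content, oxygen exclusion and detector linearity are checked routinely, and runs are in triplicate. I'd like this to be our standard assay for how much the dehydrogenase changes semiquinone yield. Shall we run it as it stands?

The quantity sought is the amount of semiquinone, so the fit must account for every form that the radical can take.

NADH delivers a hydride to the bifurcating FAD of EtfAB, from which single electrons can reach the other FAD. Without ferredoxin or CoA substrate, they remain among the flavins, including those of the dehydrogenase. Transfer to the dehydrogenase is covered by its reference spectra, and the NAD⁺ charge-transfer complex is also included. Loss to oxygen, flavin deficiency and detector nonlinearity are checked routinely.

The remaining step is the conversion of absorbance to concentration, which assumes that each flavin has the same spectrum in the complex as in the isolated protein. However, the dehydrogenase docks onto the very domain that carries the radical. Docking can alter hydrogen bonding and the pKa at N5, allowing the anionic semiquinone to take up a proton and become neutral. References from separate components would miss this, even in identical buffer.

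Such a change would matter. The anionic radical absorbs strongly near 370 nm, whereas the neutral radical absorbs less there and has a broad band at about 550 to 650 nm. With no neutral EtfAB reference, the fit could assign that band to charge transfer or to a dehydrogenase species. Protonation would then appear as a fall in semiquinone yield even if the total were unchanged. Because the error would arise only with dehydrogenase present, it would mimic the effect being measured. Triplicates would reproduce it, and overlapping spectra could keep the residuals small.

Protonation has not been demonstrated here, but nothing in the design excludes it, so the assay should not become the standard as it stands. Add a neutral semiquinone component, constrained by an NAD-free reductive titration of the assembled complex, and report anionic plus neutral radical. Validate that total once by EPR spin counting of matched endpoint samples with and without the dehydrogenase.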